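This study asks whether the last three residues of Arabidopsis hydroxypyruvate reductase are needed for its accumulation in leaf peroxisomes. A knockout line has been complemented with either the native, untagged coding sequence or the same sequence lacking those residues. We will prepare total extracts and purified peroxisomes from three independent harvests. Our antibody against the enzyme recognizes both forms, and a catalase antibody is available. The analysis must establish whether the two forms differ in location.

The natural first choice is to blot equal amounts of total and peroxisomal protein and compare enrichment, and we will do exactly that. Such a comparison can mislead when an HA-tagged RNA-binding protein is sent to plant peroxisomes, because the fusion may be barely detectable there despite delivering its cargo. That case calls for targeting-dependent cargo as evidence and heavier loading for the fusion. Our protein is a resident enzyme with no tag, and its native form normally accumulates in the organelle, so that concern does not apply.

We will purify peroxisomes from both lines in parallel from fresh leaves and quantify bands within the linear range. For each harvest, enrichment will be the peroxisomal signal divided by the total-extract signal at equal protein loads. We will divide this by the corresponding catalase enrichment to allow for differences between preparations.

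If the full-length enzyme is consistently enriched and the shortened form is depleted despite being present in total extract, we will conclude that the residues are needed for normal peroxisomal accumulation.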